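Robo3, a fly guidance receptor, is still cleaved in cultured cells after a domain swap that protects its relative Robo1. Nobody knows why. The swap does abolish binding to a partner that brings more Robo3 to the surface, so weak signalling could be misread as a need for cleavage.

Similarly, starved Zymomonas bacteria lacking ATP synthase's catalytic part show no ATP rise after an acid pulse. For unknown reasons they also make ATP poorly by other routes, so using them as a blank can inflate the synthase's share. In both cases, the intended target is blamed for collateral damage.

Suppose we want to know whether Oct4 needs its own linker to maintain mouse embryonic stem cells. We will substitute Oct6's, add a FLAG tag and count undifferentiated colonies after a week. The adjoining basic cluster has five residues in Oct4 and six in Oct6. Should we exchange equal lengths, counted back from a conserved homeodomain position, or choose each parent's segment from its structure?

This replacement ends against another working part, and anything done to that neighbour will be scored against the replacement. Counting back labels Oct6's first cluster arginine as linker, adding a charge beside a DNA-binding element. In reprogramming, that residue apparently turns a partly active chimera into an inactive one. It might exaggerate the linker's role in maintenance too. Use the structures, and cut outside whole clusters even if the protein's length changes.

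1. Mark each parent's entire run of arginines and lysines.
2. Align the runs at both ends, with a gap inside Oct4's.
3. End the donor segment before Oct6's run, and resume at the start of Oct4's.
4. Test versions with and without any disputed residue beside wild type at matched expression, attributing only their shared defect to the linker.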